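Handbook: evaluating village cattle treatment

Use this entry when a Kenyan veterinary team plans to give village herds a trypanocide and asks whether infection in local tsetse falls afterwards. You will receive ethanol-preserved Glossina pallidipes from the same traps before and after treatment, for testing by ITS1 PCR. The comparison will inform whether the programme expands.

Most people would first homogenise whole flies, but a drop could then partly reflect fewer parasites being swallowed from treated cattle.

1. Extract only the head with its proboscis. Laboratory experience suggests that infected blood leaves a signal there for about a day, versus up to eight in abdomens.
2. Change the blade and dish between flies to prevent carryover.
3. Process both rounds identically, so that their positive fractions are comparable.
4. Because a band shows only DNA, report the later fraction minus the earlier one as the change in trypanosome DNA detection.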